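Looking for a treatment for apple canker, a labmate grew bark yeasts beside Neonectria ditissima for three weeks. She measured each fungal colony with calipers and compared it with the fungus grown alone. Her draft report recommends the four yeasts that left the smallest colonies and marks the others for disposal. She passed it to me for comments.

These diameters arise as the fungus advances, and they stay much the same if it later dies. Your rejected yeasts may therefore include killers. Before discarding anything, put matching fungal plugs from all plates on new agar, avoiding the yeast. Score outgrowth as a percentage of well-grown untreated controls, reading zero as probable death. Add another Neonectria strain, which may survive what kills this one, and a non-antagonistic yeast, since company alone slows growth. Then select on both poor recovery and inhibition beyond that yeast's, keeping killers and strong suppressors for tree tests.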